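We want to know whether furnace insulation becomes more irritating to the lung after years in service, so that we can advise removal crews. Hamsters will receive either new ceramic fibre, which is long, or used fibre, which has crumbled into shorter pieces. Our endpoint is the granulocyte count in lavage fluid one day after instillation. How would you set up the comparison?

A lavage count reflects both how many cells arrived and how readily they wash out. Long fibres may hinder that second process by congesting and thickening tissue, so your new insulation could look gentler while doing more damage.

Reserve hamsters for histology in each arm, including vehicle and short and long reference fibres, and keep their dosing and timing identical. Report fibre numbers as well as mass. In the lavage animals, log fluid recovery and calculate total cells × granulocyte fraction. Fill the reserved, unwashed lungs with 10% formalin and cut 4 μm sections from all lobes for haematoxylin and eosin. Grade infiltrates, early granulomas and interstitial thickening blind, using preset criteria.

Conclude that one material is milder only when both measures support it. Marked lesions beside an unimpressive count leave the question open, and a long reference fibre detected only on slides casts doubt on the whole lavage comparison.

This precaution rests on slender mouse evidence, so check the agreement in your hamsters and leave the counts unadjusted.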